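A genome analyst would naturally assume that DNA carried along by a mobile element must be reasonably long and traceable to one place. Real carried segments can be just a few bases, or shared among sibling insertions, so filters built on that assumption undercount them. A definition drawn from ordinary examples makes the exceptions invisible.

Exercise.

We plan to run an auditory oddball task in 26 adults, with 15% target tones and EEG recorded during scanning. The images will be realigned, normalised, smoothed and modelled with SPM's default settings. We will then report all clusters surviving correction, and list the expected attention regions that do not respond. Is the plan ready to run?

Solution. The plan treats everything unreported as tested, although a preset filter acts first. Such filters remove weak but real cases and leave no negative result to inspect. The length minimum corresponds to SPM's intensity minimum, 80% of the global mean in every volume, and the short segments to dim cortex. A voxel failing in one person is lost to the group, so the list of unresponsive regions could be too long.

The plan needs a coverage check. EEG equipment, probably the cables, can lower local intensity enough to mask out real cortex, at a location that may vary with the setup. Calculate how much of each expected region lies within each first-level mask and the group mask, and examine the mean images for dark patches. Where excluded tissue retains signal, compute C = G/M from each person's normalised, smoothed mean, M, and the grand mean, G, guarding against near-zero M. Multiply their smoothed volumes by C and refit. Confirm coverage, and list any unrecoverable region as not assessable.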